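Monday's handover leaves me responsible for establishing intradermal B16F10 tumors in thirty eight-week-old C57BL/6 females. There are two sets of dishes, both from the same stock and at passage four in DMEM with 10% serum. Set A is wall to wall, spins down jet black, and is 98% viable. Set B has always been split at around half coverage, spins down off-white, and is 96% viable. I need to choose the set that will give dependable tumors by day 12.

My instinct says A, since it looks like melanoma and scores higher. But B16F10 blackens as it overgrows, and cells in that condition tend to leave small or missing tumors. Trypan blue is blind to the change. B's off-white pellet is the one to trust.

I'll bin A without pooling any of it. Thinning it out might reverse things, but I won't stake thirty mice on that. If B also goes black, I need a fresh vial.

Thirty doses of 2 × 10^5 come to 6 × 10^6 cells, and I want double for losses. Three 10 cm dishes at about 60% should cover that while staying safely under the 80% limit.

On the day, I'll recheck the pellet, confirm 95% viability or more, and inject from ice within an hour, avoiding dark-skinned mice and checking that each bleb moves with the skin.

Color can't tell me how large the benefit will be, so day 4 is my test. Over 90% should exceed 2 mm, and I'm deciding now to exclude smaller tumors before randomizing.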